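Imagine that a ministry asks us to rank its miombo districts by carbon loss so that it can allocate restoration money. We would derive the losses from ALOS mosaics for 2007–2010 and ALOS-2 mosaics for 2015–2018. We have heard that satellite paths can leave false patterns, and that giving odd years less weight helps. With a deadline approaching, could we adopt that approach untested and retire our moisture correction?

No, because that screening is workable but has not been shown to outperform plain averaging or moisture correction. Think about what is at stake. A stripe can move a district up your ranking, and a sensor offset of about 1 dB can distort every carbon total. Experience says moisture will not fully explain that offset.

So first cross-calibrate on stable, gently sloping sites outside wetlands, remembering that this also removes any real average growth there. Then calculate annual percentage change in linear power for all 16 early–late pairs. Within moving windows, flag path segments whose change statistics fall outside the 10th–90th percentiles, and mask areas flagged by most of their windows. Weight each year by its surviving pairs, average each period, convert to biomass and subtract, dividing by the weighted interval.

Now make a plain average as well. Your screened map should have fainter path edges, retain known clearings and show less change at stable sites withheld from calibration. Keep your moisture correction if it reduces stripes and false change at those sites. Run these checks before sending the ministry any ranking.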